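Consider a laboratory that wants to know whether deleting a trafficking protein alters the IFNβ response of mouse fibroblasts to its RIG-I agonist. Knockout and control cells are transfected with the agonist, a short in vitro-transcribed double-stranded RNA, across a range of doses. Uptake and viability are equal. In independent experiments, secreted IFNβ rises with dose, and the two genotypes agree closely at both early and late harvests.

Equal interferon deserves suspicion when it comes solely from infection with wild-type Sendai virus, which can mask the loss of a partial contributor, possibly through its antagonist proteins. Here the stimulus is transfected RNA, so neither the virus nor its proteins are present. The ordinary reading therefore holds, and antagonist-deficient strains are unnecessary for this question. Compare the dose-response curves, give the ratio between genotypes with its confidence interval, and report that the deletion does not detectably alter IFNβ secretion in response to this agonist in these fibroblasts.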